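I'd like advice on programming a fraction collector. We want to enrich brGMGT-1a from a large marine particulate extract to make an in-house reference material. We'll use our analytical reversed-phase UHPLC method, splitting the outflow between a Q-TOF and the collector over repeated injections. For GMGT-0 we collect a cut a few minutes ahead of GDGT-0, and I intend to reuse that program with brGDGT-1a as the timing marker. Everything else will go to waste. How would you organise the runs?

Reusing that cut risks sending your target to waste. Unlike GMGT-0, brGMGT-1a leaves the column shortly after its unbridged counterpart. One reversed-phase method puts it in two peaks, around 0.4 and 0.7 minutes past brGDGT-1a.

Spend the first injection on finding your own cut times. With mass windows close to 3 ppm, mark brGDGT-1a at m/z 1022.010 and follow m/z 1019.994. Give the minute after the marker your first attention, then review the complete trace. Acquire MS/MS on every candidate and compare it with published spectra. Collecting on mass alone could fill the vial with brGDGT-1b, which has the same elemental composition. If there is no clear match, run material known to contain brGMGT-1a before concluding that this extract has none.

Set the collection times from the peaks that match, allowing for the delay between the detector and the collector. Make the cut wide enough for both parts of the double peak if both are confirmed, then run the repeated injections and pool those fractions.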